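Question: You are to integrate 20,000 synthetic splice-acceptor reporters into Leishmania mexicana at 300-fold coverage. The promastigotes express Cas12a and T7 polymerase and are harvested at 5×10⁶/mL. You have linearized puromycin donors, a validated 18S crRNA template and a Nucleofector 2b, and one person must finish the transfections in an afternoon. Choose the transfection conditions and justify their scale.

Model answer: This task is defined by a count of independent events, six million in all. Whenever that is so, the method must be chosen by its yield per operation. Familiarity is a poor guide, since ordinary use only shows that the yield exceeds zero, and later growth merely copies whatever was obtained.

The familiar choice here would be 10⁷ cells in homemade Tb-BSF, trusting Cas12a to supply the efficiency. That gives around 6,000 transfectants per cuvette and would require about a thousand cuvettes. Stopping at twenty would leave six founders per reporter, too few for dependable measurements.

Cutting should instead be combined with the Lonza Basic Parasite Nucleofector kit, for one transfectant per 70–100 cells. Its approximately 20-fold lead over Tb-BSF on the same program cannot be deduced from principle, and rests on one laboratory's experience.

Assuming 1% and 10⁸ cells per cuvette, six cuvettes are needed, and hence 120 mL of culture. Wash the cells, resuspend each portion in 100 µL of kit reagent, and add 20 µL containing 10 µg each of donor and crRNA template. Pulse once with X-001 in the kit's own cuvettes. Order twelve reactions, run one beforehand, and adjust the six according to its efficiency by limiting dilution.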